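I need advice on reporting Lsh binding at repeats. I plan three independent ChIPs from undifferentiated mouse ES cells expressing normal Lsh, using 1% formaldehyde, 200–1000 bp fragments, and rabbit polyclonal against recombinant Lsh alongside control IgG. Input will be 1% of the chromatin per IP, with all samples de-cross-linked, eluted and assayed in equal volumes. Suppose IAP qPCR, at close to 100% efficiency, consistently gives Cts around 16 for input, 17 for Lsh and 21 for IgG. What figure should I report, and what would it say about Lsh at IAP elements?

The calculation starts from the input, which represents 1% of the chromatin in each IP. Equal volumes mean that no further dilution correction is needed. The Lsh sample appears one cycle later and so contains half as much IAP DNA, giving 0.5% of input. IgG appears five cycles later, giving 1% divided by 32, or about 0.03%. The four-cycle gap between them is a 16-fold enrichment.

One possible concern is that the polyclonal recognises another chromatin protein, which IgG would not control for. To erase the conclusion, however, that cross-reaction would have to supply nearly all of a signal sixteen times background. The antibody was raised against recombinant Lsh, the cells express it, and association with IAP fits its established role in repeat methylation. Nothing here points to a dominant off-target signal. ChIP from Lsh-null cells would be the direct test, but Lsh binding is much the likelier reading.

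The high copy number of IAP also deserves thought. It explains the early Cts, but it contributes to input, Lsh and IgG alike and cancels in the ratios. It does mean that the result averages over all copies the primers amplify. Since cross-linking and recovery are incomplete, the percentage also cannot be read as the fraction of elements occupied.

The figure to report is 0.5% of input for Lsh alongside 0.03% for IgG, about 16-fold over IgG, calculated for each ChIP and then summarised across the three. This supports association of Lsh with IAP chromatin in undifferentiated ES cells, at the resolution of the 200–1000 bp fragments. A further claim that Lsh prefers IAP to other regions would need comparison loci measured in the same samples.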